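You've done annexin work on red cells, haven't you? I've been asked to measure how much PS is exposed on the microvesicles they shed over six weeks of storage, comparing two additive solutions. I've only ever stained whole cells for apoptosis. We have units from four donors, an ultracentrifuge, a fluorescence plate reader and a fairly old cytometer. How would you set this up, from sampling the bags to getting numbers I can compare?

I haven't worked at a bench, but I'd use your plate reader, since older cytometers miss most microvesicles.

If possible, split each donation between the additives. Mix and sample 5 ml aseptically on day 1, then weekly. Spin twice at 2,500 g for 15 minutes, then pellet a fixed supernatant volume at 100,000 g for an hour.

Stain fresh with fluorescent annexin V, titrated to saturation, for 15 minutes in HEPES saline with 2.5 mM calcium (phosphate precipitates it). Pellet, wash in calcium buffer and read in black plates. Subtract a matched EDTA control, include annexin standards each time, and spike a sample to check for haemoglobin quenching.

Report bound annexin per ml of unit and per phospholipid, separating more vesicles from more PS exposure. Compare additives within donors (n = 4).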